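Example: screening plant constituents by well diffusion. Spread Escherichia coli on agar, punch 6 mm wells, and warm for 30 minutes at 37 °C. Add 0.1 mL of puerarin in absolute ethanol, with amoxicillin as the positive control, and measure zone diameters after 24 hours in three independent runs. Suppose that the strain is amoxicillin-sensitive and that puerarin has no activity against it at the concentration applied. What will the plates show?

The plates should show a wide, clear zone around amoxicillin and growth up to, or very nearly up to, the edge of the puerarin wells. The amoxicillin zone might be roughly 20–30 mm across, depending on the dose, while the puerarin readings should stay near the 6 mm diameter of the well.

Since absolute ethanol is antibacterial, it is reasonable to ask whether the solvent could produce a convincing zone by itself. To do so, it would have to kill cells well beyond the rim or remain at an inhibitory level through much of the incubation. Rapid killing takes concentrations of some tens of percent, and merely holding back E. coli takes roughly 5% or more. The 0.1 mL in the well is diluted as soon as it enters the watery agar, and it also evaporates readily at 37 °C. Spread through a plate of about 20 mL, it would amount to only 0.5% even with no evaporation. Lethal concentrations are therefore confined to the immediate edge, and cells farther out are delayed for a few hours at most before filling in the lawn. Any thin clear rim would be matched by an ethanol-only well, the usual baseline for such readings.

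Amoxicillin, by contrast, does not evaporate and acts at a few micrograms per millilitre, so it remains effective far from its well. Puerarin will be scored as inactive at this concentration.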